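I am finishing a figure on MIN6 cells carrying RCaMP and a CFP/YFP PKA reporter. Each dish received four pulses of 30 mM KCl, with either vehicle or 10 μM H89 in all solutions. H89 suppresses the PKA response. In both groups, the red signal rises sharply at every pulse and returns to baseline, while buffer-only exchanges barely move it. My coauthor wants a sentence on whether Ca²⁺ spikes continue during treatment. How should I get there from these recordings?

Score the spikes from your existing RCaMP traces and report that they continue under H89.

Subtract background, divide each cell's intensity by its baseline, and count reversible rises that coincide with KCl and exceed the buffer-only deflections. Apply the same rule to both groups, then give the fraction of pulses answered, summarized by dish.

RCaMP becomes a problem when a drug leaves its trace flat or ambiguous. Early versions have a Kd around 1 μM, so small surviving spikes can pass unseen. That situation calls for a high-affinity indicator such as YC-Nano50, imaged with RCaMP in sister cells lacking the CFP/YFP reporter. Your red signal, however, follows every pulse with H89 present. These spikes are within its detection range, and a second indicator would not change your answer.

Your sentence could read, "KCl-evoked Ca²⁺ spikes persisted in 10 μM H89, as measured with RCaMP in the cells expressing the PKA reporter." Avoid calling them unchanged, since counting spikes does not establish that their amplitudes are equal.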